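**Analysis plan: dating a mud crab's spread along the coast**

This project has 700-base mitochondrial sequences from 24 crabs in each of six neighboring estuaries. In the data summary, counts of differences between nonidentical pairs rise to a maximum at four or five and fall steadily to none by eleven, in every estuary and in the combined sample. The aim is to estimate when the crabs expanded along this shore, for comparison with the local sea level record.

The standard spatial expansion model will be fitted to each estuary in Arlequin. Its τ can mislead when differences form two nonzero peaks, because the fit may pass while representing only the dominant one. These crabs show a single peak in the same position within estuaries and overall, so simulations of successive expansions are unnecessary.

We will use 1,000 parametric bootstrap replicates to test each fit and obtain a 95% interval for τ. Observed and expected curves will be presented together. Any excess of identical pairs is already accommodated by the model as recent local ancestry.

Where the model fits, age in years will be calculated as τ × g/(2μL), with g the generation time in years, μ the mutation rate per site per generation, and L equal to 700. Interval limits will be converted likewise.

Because age is inversely proportional to the assumed rate, we will tabulate results for low, central and high plausible rates. The full range across estuaries and rates will be compared with the sea level record.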